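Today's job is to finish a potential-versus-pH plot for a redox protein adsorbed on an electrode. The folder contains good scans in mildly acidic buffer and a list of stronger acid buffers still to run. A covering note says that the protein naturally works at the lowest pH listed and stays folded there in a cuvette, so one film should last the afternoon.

All the evidence for acid tolerance comes from protein that was nowhere near an electrode. Mine will be bound to a surface while its charge changes. That combination can destroy the signal for good, apparently by altering the structure of molecules that stay attached. It does not happen to every protein, and the mechanism is unproven, so I have to test this particular pairing.

I will get everything indispensable in the mild buffer before risking anything. Then I will edge downward, spending a new film on each pH and bringing it back afterward. My check is its closing peak area divided by its opening area, both with baselines removed. Since rinsing costs signal too, I need a control that gets the same swaps in mild buffer only.

If a wave disappears or recovers worse than the control, my plot ends at the previous pH and that film is finished. I will not read a midpoint from a leftover bump. I will write the limit down beside the electrode material, because another surface could move it.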